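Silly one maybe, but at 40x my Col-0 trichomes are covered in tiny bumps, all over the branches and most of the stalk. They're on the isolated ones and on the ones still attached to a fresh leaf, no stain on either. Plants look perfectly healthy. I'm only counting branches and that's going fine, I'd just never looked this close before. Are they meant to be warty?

Yes, they're meant to be warty. The bumps are called papillae, and they're a normal feature of mature Col-0 trichomes. They're small thickenings of the cell wall, covered by cuticle, that develop as the trichome finishes growing and its wall matures. Seeing them on a fresh, unstained leaf also tells you that your isolation didn't put them there.

You may notice smoother trichomes on very young leaves, where the papillae haven't formed yet. Some mutants with defects in wall maturation also have fewer papillae and look glassy under the dissecting scope, so it's worth a note if you ever see that across a whole line.

They make no difference to your branch counts, so carry on as you are.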